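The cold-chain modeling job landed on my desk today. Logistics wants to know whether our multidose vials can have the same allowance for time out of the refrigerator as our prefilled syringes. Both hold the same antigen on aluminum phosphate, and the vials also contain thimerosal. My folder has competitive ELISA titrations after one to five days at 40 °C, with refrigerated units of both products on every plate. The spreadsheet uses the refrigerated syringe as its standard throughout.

The allowance depends on when potency crosses our specification, so I need trustworthy percentages before any kinetics. What else reaches the plate from a vial? The adjuvant pellets, but thimerosal stays dissolved. It can pull down the highest OD and change the slope even in unheated material, possibly through reagent damage. Since less color means more antigen here, the syringe curve could earn the vials an allowance they do not deserve. I have no established correction factor, and rescaling to day zero cannot be trusted to fix unequal shapes.

Fortunately, every plate has a refrigerated vial. I will fit its titration with a four-parameter logistic and freeze top, bottom and slope for that plate's warmed vials. Syringes keep their own reference. Each time point becomes 100 × EC50 of the matching cold unit/EC50 of the warmed unit.

I will inspect the fits, flag values below quantification and estimate each product's crossing time separately. Support for this approach comes from brief heating, so I also need dilution recovery checks and evidence that our cold units held steady.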